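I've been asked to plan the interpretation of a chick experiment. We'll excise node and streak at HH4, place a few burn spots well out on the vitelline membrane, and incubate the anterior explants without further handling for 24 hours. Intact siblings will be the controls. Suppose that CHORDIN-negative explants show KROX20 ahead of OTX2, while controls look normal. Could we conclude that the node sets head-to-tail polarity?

The surgery takes away a piece of structure along with its signals. Whenever a growing sheet loses the part that joins its sides, the remainder can swing into new positions. An endpoint map then can't distinguish cells that changed fate from cells that changed place.

Our missing piece is the midline, and a few remote burns won't hold the sides together. The intact siblings have no slot, so they don't control for this. Under these conditions the two halves of the neural plate grow forwards, collide and double back into the opening, often taking OTX2 behind KROX20. We would be crediting the node with an effect of folding.

So no, the reversal wouldn't support that conclusion. I'll ask that we press the cut edges together with an eyelash knife and surround each explant with closely placed burns at about 250°C, so that the midline heals. We'll record orientation, include equally confined intact embryos, and use time-lapse imaging to investigate any reversals. I expect normal order wherever both markers appear, which would show only that coarse patterning can proceed without the node after excision.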